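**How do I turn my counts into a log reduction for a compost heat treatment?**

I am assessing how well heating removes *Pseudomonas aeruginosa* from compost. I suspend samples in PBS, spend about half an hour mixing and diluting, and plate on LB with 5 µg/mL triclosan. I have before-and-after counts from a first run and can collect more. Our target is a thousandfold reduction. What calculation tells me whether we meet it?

**Best answer:** Most people would take log₁₀(before ÷ after) straight away, but those counts may be biased. PBS exposure can stop living *P. aeruginosa* from forming colonies on LB-triclosan. The loss varies by strain and apparently by plating density, so it need not cancel in your ratio.

Repeat both measurements on Vogel–Bonner minimal agar without triclosan, then see whether the log reduction reaches three. This remedy is unvalidated for compost and heated cells, so confirm colony identities and compare recovery against plain LB using heated and unheated pure cultures.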